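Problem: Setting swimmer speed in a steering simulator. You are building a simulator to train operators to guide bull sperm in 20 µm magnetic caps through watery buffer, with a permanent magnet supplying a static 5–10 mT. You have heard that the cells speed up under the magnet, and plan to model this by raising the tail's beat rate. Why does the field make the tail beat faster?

Beat rate shows no detectable change. Each beat carries the cell farther, making path speed about 1.6 times its field-free value. The reason is less certain than the effect. The field may limit the head's sideways turning and so reshape the beat, or cap alignment may alter the path and lessen wall drag. Avoid coding either mechanism as fact.

A simulator calibrated without the magnet will move swimmers about 40% too slowly along their paths. Leave beat rate alone, and set distance per beat from recordings made with the steering field on.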